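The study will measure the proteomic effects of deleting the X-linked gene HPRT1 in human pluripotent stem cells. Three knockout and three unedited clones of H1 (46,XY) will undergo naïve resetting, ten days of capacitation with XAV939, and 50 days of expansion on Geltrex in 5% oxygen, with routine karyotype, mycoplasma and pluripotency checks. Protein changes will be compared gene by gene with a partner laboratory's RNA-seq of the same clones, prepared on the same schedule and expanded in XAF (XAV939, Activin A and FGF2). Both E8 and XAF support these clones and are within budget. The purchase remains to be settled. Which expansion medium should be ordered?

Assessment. The medium has to support a comparison in which a protein that changes without its transcript will be read as evidence of regulation after transcription. The same mismatch could arise if HPRT1 loss had different consequences in the two laboratories' cultures. E8 and XAF differ in WNT inhibition and may differ in the supply of hypoxanthine, the substrate these knockouts cannot salvage. Unedited controls remove the general effect of a medium, but they cannot remove its interaction with genotype. Departing from the partner's conditions therefore needs a strong reason.

X chromosome dosage might provide one. In female cells, resetting can reactivate the inactive X, and incomplete silencing or later erosion can produce clonal differences resembling a knockout effect. Over 50 days, any influence of medium on that process would matter. H1, however, has a single X and no inactive copy to maintain, so this consideration favours neither option.

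Continued XAV939 exposure deserves more attention. Tankyrase inhibition stabilises proteins such as AXIN and the angiomotins without requiring any change in their transcripts, which could itself separate protein from RNA. Here, though, the quantities compared are differences between knockout and unedited clones, all receiving the inhibitor. Shared stabilisation cancels, and any response that depends on genotype is a real consequence of the deletion under those conditions. Using E8 would leave the inhibitor acting on the RNA samples alone, making disagreements harder to interpret.

Resetting and prolonged expansion can also select abnormal cells or erase imprints, either of which might be mistaken for an effect of editing. Imprint loss would largely precede expansion and would not be repaired by E8. Three clones per genotype and the scheduled karyotyping give reasonable protection against clonal accidents in either medium.

Since growth and cost do not separate the options, comparability with the RNA-seq decides the purchase, with high confidence. XAF should be ordered, in the formulation the partner laboratory uses.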